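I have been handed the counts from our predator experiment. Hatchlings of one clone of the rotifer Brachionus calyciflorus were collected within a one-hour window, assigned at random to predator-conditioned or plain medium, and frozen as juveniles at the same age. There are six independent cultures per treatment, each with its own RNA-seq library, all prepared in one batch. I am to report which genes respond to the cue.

In molting animals, juveniles of equal age can differ in molt phase, which can affect expression more than a predator cue does. With late-instar Daphnia, I would therefore measure the premolt markers kkv and nvd1 and compare broods within a sub-stage, in case one treatment lagged.

But these are rotifers, which grow without molting, so there are no molt sub-stages to match. I will run the usual quality checks, keep every sound library, fit `~ treatment`, and report fold changes with adjusted p-values.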